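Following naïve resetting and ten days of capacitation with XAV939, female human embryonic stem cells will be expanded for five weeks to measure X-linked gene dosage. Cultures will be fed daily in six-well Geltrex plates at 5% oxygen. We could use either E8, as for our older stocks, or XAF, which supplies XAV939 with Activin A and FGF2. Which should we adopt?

The second option appeals because it prolongs a treatment under which the desired state arose. That reasoning is unreliable, since what permits a change need not make it last, and durability has to be measured separately.

For the restored inactive X, XAF gives roughly twice as much erosion by three weeks, and no remaining XIST by fifty days, when E8 cultures still express it. Choosing it could inflate your dosage estimates. The cause is unknown, and support is confined to one line.

Adopt E8, bank cells at transfer, and shorten the expansion if possible. At transfer, three weeks and harvest, count cells that have lost both their XIST cloud and their H3K27me3 domain. Biallelic XACT is insufficient evidence of erosion, as some newly inactivated chromosomes keep expressing it. Before interpreting dosage, verify silencing of your chosen genes by nascent RNA-FISH.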